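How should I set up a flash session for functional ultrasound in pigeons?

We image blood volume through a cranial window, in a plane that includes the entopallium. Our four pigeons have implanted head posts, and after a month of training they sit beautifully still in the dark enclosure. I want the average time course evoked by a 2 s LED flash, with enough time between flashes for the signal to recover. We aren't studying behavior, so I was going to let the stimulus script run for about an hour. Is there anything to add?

Add a sip of water to every flash. A pigeon that comfortable in a dark box tends to shut its eyes and doze, whatever instrument is above it. Your average would mix seen and barely seen flashes, and rejecting the sleepy ones could leave very few.

1. Get approval to remove water the night before, and return it freely after recording.
2. Clamp the post rigidly, keeping the lower jaw free. Put a cup at the beak tip, with a filling pump and a draining pump, and make sure the bird will use it.
3. Present about 0.2 ml for 1 s within each 2 s flash, then leave 28 s of darkness. The bird does nothing to earn it. Plan five runs of 30 flashes.
4. Log drinking with a piezoelectric sensor under the jaw, subtracting a nearby reference sensor to remove shared interference. When the trace goes quiet, see whether the bird is asleep or full.
5. Select responsive entopallium pixels from run one. In the other runs, detrend their signal, compute 100 × (S − B)/B, where B is the mean over the 2 s before each flash, and average.

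Don't ban water for fear of movement. A rigidly held skull barely shifts during drinking, although you should compare drinking and resting frames for Doppler artifacts on your own rig. Reward activity is also a poor reason to accept a sleeping subject. Jaw movements drive the nucleus basalis and rewarded cues engage many regions, which is why you keep the jaw record and stay within primary visual tissue.

You will still be measuring light plus water, since regression cannot split events that always coincide. For a strictly visual claim, include flashes without water and sips without flashes while filming the eyes. The gain from watering is known from practice and has not been quantified, so that video is also a useful check that it works.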